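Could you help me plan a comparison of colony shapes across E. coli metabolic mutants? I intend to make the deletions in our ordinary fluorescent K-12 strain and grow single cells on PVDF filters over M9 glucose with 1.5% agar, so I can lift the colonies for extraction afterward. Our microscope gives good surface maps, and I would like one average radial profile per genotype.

Before making those mutants, delete fliC from your fluorescent strain. Build the whole panel on that flagellin-free parent and use it as your control. Cells remain mobile on a filter despite the hard agar below, so a motile background gives skewed, inconsistent colonies whose radial averages can mask modest effects. You can keep flu and fimA, as the flagellin deletion is enough for reproducible symmetry.

Seed well-separated single cells from M9 glucose cultures held below OD600 0.6, pour equal agar volumes, and grow at 37°C.

Run the original strain alongside ΔfliC first and image both at 24 hours. This matters because the evidence comes from pictures of a single K-12 setup, with no figure for the gain in precision. Look for round footprints and similar height profiles along different radii, then average and overlay replicates. For the panel itself, measure outer surfaces at matched ages and compare slope, height and width.

Any question about motility or flagella-dependent architecture will need strains that retain fliC.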